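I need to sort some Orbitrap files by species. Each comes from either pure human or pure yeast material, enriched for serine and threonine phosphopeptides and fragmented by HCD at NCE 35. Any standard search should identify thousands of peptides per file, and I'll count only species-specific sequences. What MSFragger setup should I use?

Best answer: Conserved proteins might seem troublesome, but you are excluding shared sequences. There is also a modification here that tends to detach during measurement. Candidates retaining such a group gain little support and probably raise the passing score. Thus, for maximum phosphopeptide matches at this energy, labile offsets alone beat conventional and hybrid searches.

That shortfall matters when the answer depends on the marginal identifications. Yours depends only on which species overwhelmingly dominates. Even losing a quarter of the possible matches cannot make a human file look like yeast.

Use the ordinary search against a combined human and yeast database, with 79.96633 variable on S, T and Y. Filter to 1% FDR, and assign each file to the species supplying nearly all its distinguishing peptides.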